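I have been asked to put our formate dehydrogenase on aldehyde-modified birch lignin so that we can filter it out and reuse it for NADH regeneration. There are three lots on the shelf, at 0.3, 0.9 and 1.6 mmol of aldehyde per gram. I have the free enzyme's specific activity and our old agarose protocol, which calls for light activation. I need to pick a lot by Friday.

I shouldn't carry light activation over to lignin. Its hydrophobic backbone grabs protein, and leaving it bare probably hurts more than extra covalent bonds would. I could lose most of the attainable activity. I'll start with the 1.6 lot and, because the evidence is thin, run the others at matching loading and time, judging by activity per gram of washed solid. I'll also quench some carrier with sodium borohydride before adding enzyme. If that still captures plenty of protein and my preparations are barely active, I'll try a hydrophilic polyethyleneimine coating.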